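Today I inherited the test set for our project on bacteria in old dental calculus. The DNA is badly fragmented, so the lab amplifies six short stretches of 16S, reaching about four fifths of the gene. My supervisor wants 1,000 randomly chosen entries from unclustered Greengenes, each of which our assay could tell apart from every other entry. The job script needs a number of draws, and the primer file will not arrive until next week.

My instinct says 1,500, but that treats gene coverage as a guide to uniqueness. One near-identical relative, differing only in unread bases, disqualifies an entry, and this database is full of such relatives. I should expect about 40% to qualify even without errors, roughly double what V4 offers. Drawing 1,500 would leave me near 600.

For a 99% chance of success, I need the smallest N with Np − 2.33√(Np(1−p)) ≥ 1,000. A unique fraction p of 0.39 gives about 2,720. That rate comes from a single panel, and the formula makes no allowance for different primers, so I will use 0.35 and enter 3,030.

Once the primers arrive, I can replace the guess. I will remove duplicates, settle how to handle ambiguous bases, and amplify the entire database in silico with about two mismatches per primer. Then I will group entries by their sequenced bases across all regions, excluding primers and recording failed amplification separately. Amplified entries that stand alone, divided by all entries, give my own p.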